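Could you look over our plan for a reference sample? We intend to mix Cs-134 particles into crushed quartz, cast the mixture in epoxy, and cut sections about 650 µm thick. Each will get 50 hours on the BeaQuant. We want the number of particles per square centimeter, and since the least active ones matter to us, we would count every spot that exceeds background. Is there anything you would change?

Change the thickness first, and polish to below about 100 µm. In epoxy as thick as yours, surface air pockets give weak hotspots that your threshold would accept as particles. Thin sections give almost none of these, although dust and electronics can still contribute. Repositioning the sample won't expose pockets, because they move with it.

Then use the timestamps. Cut the run into 25 two-hour bins, keeping the first hours, and plot each spot's counts per bin divided by its total. On average, Cs-134 particles hold steady, pockets climb for about 4–10 hours and then plateau, and dust and electronic spots fade. Both kinds of artifact are also much more erratic. Compare groups of spots, since the accuracy for a lone spot is unproven, and overlay an electron microscope image to see which lie on voids.

If a section must stay thick, its real grains might drift too. Plot a few confirmed particles, faint ones included, a few pockets far from particles, and an intact blank area from that run. Drop rising spots as probable artifacts only if the pockets rise while the particles and blank stay flat.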